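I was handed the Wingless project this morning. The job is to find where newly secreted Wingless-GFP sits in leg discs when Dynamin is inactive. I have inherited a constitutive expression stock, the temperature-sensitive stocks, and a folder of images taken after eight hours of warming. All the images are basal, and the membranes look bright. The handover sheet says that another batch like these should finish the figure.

I can't tell the age of that signal. These discs were loaded before warming, so I could be seeing relocated old protein or an effect of dose. With Hedgehog in wing discs, constitutive expression gives basal buildup under a block, whereas simultaneous induction gives apically biased puncta without it. More basal pictures won't answer my question.

I need Gal80ts with shibire-ts, so that moving from 18°C to 32°C starts expression and the block together. The producers should get wild-type Dynamin and a marker. I'll run uninduced, unblocked and constitutive discs alongside, and fix quickly to limit recovery.

Above all, I'll record the full thickness, including the lumen, at about 0.5 µm per slice, and examine side views before choosing figure planes. Uninduced discs will set my thresholds, and phalloidin will help me judge whether spots lie at the surface. If basal outlines persist, I'll look for leaky expression before the shift.

I shouldn't assume Wingless will be apical. Even for Hedgehog that bias is qualitative, so I need my own comparison of the two expression histories.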